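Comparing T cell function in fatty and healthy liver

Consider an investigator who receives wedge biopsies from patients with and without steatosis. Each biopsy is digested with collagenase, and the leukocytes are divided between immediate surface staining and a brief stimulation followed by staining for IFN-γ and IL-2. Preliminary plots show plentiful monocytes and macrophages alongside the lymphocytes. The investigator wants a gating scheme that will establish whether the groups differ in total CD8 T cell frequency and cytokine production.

A cytometer records the proteins on a cell, whichever cell made them. In the liver, CD8 T cells live in close contact with myeloid cells and appear to acquire CD14 from them. A digest therefore contains single T cells bearing a monocyte marker, often around one CD8 cell in ten and sometimes nearly one in two. They are enriched for residency markers and produce cytokines strongly. A conventional CD14 dump thus lowers both frequency and function by a different amount in each patient.

The essential measure is to assign CD14 its own channel, with minimal spillover spread. Reserve the dump for CD19 and, optionally, CD66b. HLA-DR, CD36, TLR2 and TLR4 are unsuitable replacements because these T cells also carry them. CD56-positive T cells should remain in the total.

After Fc blocking, stain with a CD14 antibody, preferably an Fc-silenced recombinant one. Gate successively on lymphocyte scatter, strict singlets, viability, CD45, absence of dump markers, CD3 and CD8, removing CD4-positive cells if possible. Scatter and CD3 exclude the myeloid cells. Finally, divide the population by CD14 using a fluorescence-minus-one or isotype control.

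Let f be the positive fraction in fresh cells, since culture can raise it, and let p and q be the responding proportions of the positive and negative subsets. The total response is fp + (1 − f)q, which a dump understates by f(p − q). Present totals and both subsets, including unstimulated values to reveal constitutive production.

To exclude doublets, verify that the subsets have comparable size, CD45 and T-cell receptor staining, ideally with imaging. Paired blood should show very few positive cells. CD14 RNA need not be present.

Transfer has been shown mainly in culture, and prevalence varies between laboratories for unknown reasons. Investigators should establish f locally and document donor age, dissociation method and freezing.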